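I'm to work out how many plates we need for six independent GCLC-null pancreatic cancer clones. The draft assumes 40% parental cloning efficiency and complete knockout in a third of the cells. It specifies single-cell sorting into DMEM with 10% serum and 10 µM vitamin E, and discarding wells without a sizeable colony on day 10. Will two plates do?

The arithmetic gives about 25 clones, but it assumes that the cells I want survive as well as the rest. That survival rests on a protectant picked for the expected way of dying. If the real way is different, yield falls towards zero, and adding replicates mostly multiplies the unwanted survivors.

Here the protectant is vitamin E and the expected death is ferroptosis. I could get two well-filled plates without a single null, and conclude that we just need a bigger sort.

GCLC-null pancreatic cells can die chiefly by apoptosis, losing well over half their viability within four days whether or not vitamin E is present. So the medium has to be settled before the plate count. I'll specify 3 mM reduced glutathione, dissolved fresh, with 100 µM β-mercaptoethanol, from sorting onward. The ethyl ester may never refill the pool, and plain glutathione alone can pass a four-day test while giving almost no colonies.

Even supplemented knockouts clone worse than parental cells, so 25 is optimistic. Results also conflict between labs, which means that I need our own number. I'll pilot one plate in each medium, keep small colonies through at least day 17, and confirm nulls by sequencing and immunoblot. Then I'll size the main sort from the confirmed nulls per plate in the better medium.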